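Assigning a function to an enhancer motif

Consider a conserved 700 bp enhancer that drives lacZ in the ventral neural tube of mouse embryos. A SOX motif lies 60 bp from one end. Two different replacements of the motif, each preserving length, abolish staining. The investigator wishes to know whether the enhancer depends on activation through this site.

Substitutions alone cannot establish this, since each may leave a damaged complex that disables the remaining enhancer. Compare them with nested truncations removing the site and its neighborhood. Loss in both supports activating input. If truncations remain active, invert 50–80 bp around the site, with and without the substitution. Activity in both inversions favors local disruption, although evidence for this test is limited. Before rejecting an activator, especially without rescue, mutate neighboring sites alone and with the substitution. Increased or restored expression suggests that truncation also removed a repressor.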